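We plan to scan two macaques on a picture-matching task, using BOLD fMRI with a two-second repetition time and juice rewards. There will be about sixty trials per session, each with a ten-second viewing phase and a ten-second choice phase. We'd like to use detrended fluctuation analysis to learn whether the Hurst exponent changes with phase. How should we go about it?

Five samples per phase won't support a fit, so you will have to build longer series out of excerpts. That makes your choice of baseline important. A scaling exponent describes the record it is given, including whatever assembly has done to it, and an untouched baseline doesn't share those effects.

Human task BOLD generally yields a higher exponent after brief, phase-locked excerpts are joined, approaching that of rest cut in the same way. A changed trial rhythm is one possible reason. I would suspect this in macaques too, without assuming it. If it holds, both phases could exceed the whole run, and you might report two cognitive effects that came from processing.

Set up the analysis so that spliced data are compared with spliced data. In each region, take five volumes from each phase onset and join them in order, giving about 300 points per phase. Collect rest, and shuffle five-volume pieces of it into an equally long reference. Demean and cumulatively sum each series, remove quadratic trends within windows, and average the fluctuation functions across sessions. Fit the log-log slope over small scales that are straight in every condition. Calculate intact-run values to see how far splicing moves your data, but draw your conclusions from viewing, choice and segmented rest, compared within each region.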